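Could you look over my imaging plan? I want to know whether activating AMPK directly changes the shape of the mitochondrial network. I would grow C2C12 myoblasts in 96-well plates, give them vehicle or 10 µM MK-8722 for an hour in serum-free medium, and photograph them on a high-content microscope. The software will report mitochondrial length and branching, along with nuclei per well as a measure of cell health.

Change the dose before you book the microscope. Under your conditions, 10 µM MK-8722 reduces respiration and mitochondrial ATP production, while 1 µM does not. An altered network could therefore reflect struggling mitochondria. Your nuclear counts will look reassuring, because the impairment comes without apparent cell loss.

Plan around 1 µM, and confirm that it signals strongly enough:

1. Treat sister cultures for an hour with vehicle or 0.1, 0.3, 1, 2.5 and 10 µM, all at equal DMSO. The top dose belongs only in this pilot.
2. Blot for phospho-ACC and AMPK phospho-Thr172, including phenformin as an energy-stress control.
3. If phospho-ACC levels off before Thr172 climbs, choose the first dose on that plateau.
4. If they climb together, measure oxygen consumption at the dose you need. Should it fall, go lower or change activator. Should it hold, keep the dose provisionally, since active AMPK may mask mild stress.

Then image your plates at the lowest concentration that gives strong ACC phosphorylation with no sign of stress.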